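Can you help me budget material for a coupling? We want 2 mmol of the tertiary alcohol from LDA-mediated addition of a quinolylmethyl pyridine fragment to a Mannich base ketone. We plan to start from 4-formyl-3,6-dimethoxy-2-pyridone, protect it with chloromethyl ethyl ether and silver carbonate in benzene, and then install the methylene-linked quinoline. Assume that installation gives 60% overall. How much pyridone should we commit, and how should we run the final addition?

Commit 10 mmol, but change the protection first. Silver carbonate in benzene puts this group exclusively on your pyridone's nitrogen, and the N-protected fragment fails in the addition you are planning. You need the O-isomer, which diisopropylethylamine (DIPEA) in DMF favours by about 4:1. Simply dropping the silver is insufficient, as nitrogen still wins in benzene or dichloromethane.

Allowing about 70% for protection, your assumed 60% for installation and roughly 60% for addition, 10 × 0.70 × 0.60 × 0.60 gives about 2.5 mmol.

1. Rehearse steps 2 to 4 on a small sample. Use a fume hood throughout, because chloromethyl ethyl ether is a carcinogen that evaporates readily.

2. For the full batch, dissolve 1.83 g (10 mmol) of pyridone in 33 mL of DMF. Add 20 mmol of DIPEA, then 30 mmol of the chloromethyl ether, with no silver. Stir at room temperature for 3 hours.

3. Work up and chromatograph on silica in 9:1 hexanes/ethyl acetate, keeping the isomers apart. Plan on about 7 mmol of O-ether.

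4. Assign it by carbon NMR or HSQC. Its acetal carbon comes near 91 ppm. The corresponding carbon in the N-isomer is expected at about 71–78 ppm, and HMBC can confirm that attachment.

5. Install the quinoline on the O-ether alone, which should leave about 4.2 mmol.

6. Treat that fragment in dry THF under inert gas at −78 °C with 1.2 equivalents of LDA, about 5.0 mmol, for 90 minutes. Don't rely on the wine-purple colour as evidence that it will couple, since the N-isomer may show it too.

7. Add the ketone and allow 5 hours, then quench and purify the alcohol.

That leaves a modest margin over your 2 mmol target. Set aside 1.83 g plus a little for the rehearsal, and protect it in DMF.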